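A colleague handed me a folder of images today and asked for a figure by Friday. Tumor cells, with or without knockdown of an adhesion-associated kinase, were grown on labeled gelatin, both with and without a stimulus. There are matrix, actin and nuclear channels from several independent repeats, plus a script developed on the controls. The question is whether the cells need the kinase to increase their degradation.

The script treats everything dark as digested. But losing an adhesion kinase could change how cells grip and pull, and they might drag the film off the glass. Good control images cannot rule that out. Real digestion may cover just a fraction of a percent of the field per cell, so one rip could rival a whole field's signal and make inhibited cells look unchanged or more active. If ripping varies with the stimulus, the interaction would be wrong too.

My first job is therefore to open the untouched gelatin images beside actin for all four groups, before any flattening.

Next I'll write down rules and apply them to coded files. I'll call unrimmed dots or patches digestion, especially near actin puncta. I'll suspect a tear wherever a sharp gap meets bright, gathered film, particularly beside heavy stress fibers. I won't assume that holes outside cells are digestion trails.

I'll trace the tears and folds and withhold them from both background estimation and the degradation mask. A size cutoff won't do, since digested spots merge.

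Then I can set a single threshold from intact film and clear digestion. Each coverslip gets a value of degraded area over nuclei, both taken from the regions I kept. I'll also score the percentage of cells with actin puncta over degraded spots, which can stay flat while area changes.

The figure needs torn area and the fraction of cells excluded per group. I may be discarding the strongest responders, so I'll compare masked and unmasked results across repeats. Any group where I can't separate the two kinds of hole gets labeled unquantifiable.

These rules are unvalidated, and greater tension is only an inference. For doubtful gaps I'll request a GM6001 repeat, where digestion should fade and tears remain, plus Tks5 staining to confirm invadopodia. If tearing dominates, we'll pilot shorter incubation or stronger crosslinking in all groups.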